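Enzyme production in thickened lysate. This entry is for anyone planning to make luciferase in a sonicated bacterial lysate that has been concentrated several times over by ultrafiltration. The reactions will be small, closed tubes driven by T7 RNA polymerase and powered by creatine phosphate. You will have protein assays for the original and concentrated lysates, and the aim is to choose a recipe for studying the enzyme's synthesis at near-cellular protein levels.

In batch E. coli freeze-thaw extract making GFP from a σ70 promoter, the best nucleoside triphosphate (NTP) level rises with extract concentration. At standard levels, concentrating the extract lowers yield, as it also does with sonicated extract. Extra NTPs may well help T7-driven luciferase too, so check on a small scale.

1. Express both lysate levels as final protein concentration, excluding RNA, because the dose depends on what is in the tube.
2. Define 1× as 1.0 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP, so that all four scale together.
3. Compare 1×, 2× and 3× at both lysate levels. A single shared dose can mislead, since extra NTPs inhibit dilute GFP reactions while roughly tripling output at 80 mg/mL.
4. Dilute the finished samples to equal lysate content before assaying luciferase, so that their backgrounds match.
5. Judge the results against dilute 1×, which tuned dense reactions are unlikely to beat by much.

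Adopt the lowest dose that gives full yield at each lysate level.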